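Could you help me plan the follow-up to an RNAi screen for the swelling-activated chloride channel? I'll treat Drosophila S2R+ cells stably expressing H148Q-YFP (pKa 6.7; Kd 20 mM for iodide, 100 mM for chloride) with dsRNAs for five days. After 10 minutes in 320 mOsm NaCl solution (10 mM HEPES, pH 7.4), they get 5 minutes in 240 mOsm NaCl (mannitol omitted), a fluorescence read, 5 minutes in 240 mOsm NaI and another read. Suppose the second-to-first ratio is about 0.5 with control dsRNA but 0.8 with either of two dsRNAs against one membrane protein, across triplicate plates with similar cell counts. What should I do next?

Treat this protein as a strong candidate and go on to whole-cell patch clamp. Confirm knockdown by qPCR, then compare control cells with cells given each dsRNA as you switch from 320 to 240 mOsm. Controls should develop a current that subsides on return to 320 mOsm and whose reversal potential follows the chloride gradient, and knockdown should reduce it substantially. If it does, rescue it with an RNAi-resistant construct, then express the protein in another cell type and see whether mutating likely pore residues changes anion selectivity.

The hit deserves this effort because quenching fell from 50% to 20%, as expected if less iodide enters. Two dsRNAs make an off-target effect unlikely, provided their sequences don't overlap, and the replicates and similar cell counts argue against a bad plate or cell loss.

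With a pKa of 6.7, this YFP also senses pH, so could swelling produce the difference that way? At a cytoplasmic pH near 7.2, roughly three quarters of the indicator is in its fluorescent form, and halving the signal would take a fall to about 6.5. That would have to happen between the two reads, and largely fail to happen after knockdown. Yet both reads are taken in already swollen cells, at the same osmolarity in buffered solution, so any shift established during the first five minutes largely divides out. A further drift of 0.1 unit would change fluorescence by only about 5%, against the 60% difference between your ratios. Entry of iodide, which binds five times more tightly than chloride, readily explains a quench this large, so pH doesn't change the interpretation.

Your screen indicates that the protein is needed for normal iodide entry into swollen cells. The recordings will tie that to the swelling-activated current, and the mutants will address whether it forms the pore or regulates it.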